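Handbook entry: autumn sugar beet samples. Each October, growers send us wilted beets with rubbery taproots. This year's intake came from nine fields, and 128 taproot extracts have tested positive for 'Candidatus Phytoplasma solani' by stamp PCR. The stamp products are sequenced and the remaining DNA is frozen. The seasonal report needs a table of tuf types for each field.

1. Run Tuf1f/Tuf1r followed by fTufAy/rTufAy, and look for about 940 bp on agarose. This assay can miss nearly half of infected taproots, so it is only a first pass.
2. Take every weak or blank sample straight to different primers. Amplify the original extract with fusAF1/tufBR1, then semi-nest with fusAF2/tufBR1. This can recover most failures, so do it before repeating or re-extracting.
3. Digest each product separately with HpaII at 37°C and TaiI at 65°C. With HpaII alone, tuf-d, which can dominate in beet, gets counted as tuf-b.
4. Resolve the digests on 8% polyacrylamide beside tuf-a, tuf-b and tuf-d references made with matching primers, because the systems give different product lengths.
5. Sequence each multilocus genotype and random samples from every field to confirm the calls. Separating tuf-b1 from tuf-b2 also requires sequencing.
6. List double failures as partial genotypes, since they may carry new stamp variants.
7. Record how many samples each system typed. Evidence for these recovery rates is limited, and your tally will show whether they hold locally.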